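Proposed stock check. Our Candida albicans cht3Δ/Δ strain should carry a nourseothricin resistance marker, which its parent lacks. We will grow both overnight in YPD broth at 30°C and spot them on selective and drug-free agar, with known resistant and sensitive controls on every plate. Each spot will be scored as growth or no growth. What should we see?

Comments. Spoiled antibiotic would be the first worry, but the sensitive control will reveal it. Plating also lets several joined individuals register as one, rather as correlated neural response clusters probably merge and cause encoded variables to be undercounted. This mutant does clump in YPD broth, so colony counts would run low, and counting would call for cells from Winge agar. Your answer involves no count, though. A resistant clump grows just as a resistant cell does, so the broth culture will serve.

1. Spot 5 µl of each culture on both agars.
2. Incubate at 30°C for two days.
3. Expect both strains on drug-free agar, and only the mutant and resistant control under selection.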